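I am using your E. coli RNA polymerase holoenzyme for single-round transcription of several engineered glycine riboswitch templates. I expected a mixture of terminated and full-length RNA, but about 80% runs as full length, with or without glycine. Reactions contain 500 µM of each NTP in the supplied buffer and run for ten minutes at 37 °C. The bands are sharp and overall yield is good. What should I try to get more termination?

Try lowering the NTPs first, comparing 25, 50 and 100 µM each with your current 500 µM. Slower elongation gives the terminator hairpin more time to form, and low UTP particularly helps by lengthening the pause at the U tract. Allow 20 minutes so that paused RNA isn't mistaken for terminated product, and test each condition with and without 10 mM glycine.

On the same gel, include the unmodified parent riboswitch and a known strong terminator, such as rrnB T1. If those terminate well and your designs don't, the engineering has probably weakened the terminator or made the antiterminator too stable. Tell these apart with a template for each design lacking the aptamer and upstream antiterminator strand. If termination returns, weaken the antiterminator by two or three base pairs. Otherwise, restore the terminator's original stem sequence and an uninterrupted U tract directly after it. Flipping even a few stem pairs can impair a terminator despite unchanged pairing and GC content, so add any flips you need one at a time and retest the terminator alone.

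If the parent also reads through, add about 100 nM NusA, which promotes pausing and intrinsic termination and is not part of the holoenzyme. You can also make up buffer with 2.5 to 5 mM magnesium, although going too low will weaken glycine binding.

Choose the condition with the largest glycine response, since maximum termination can leave the switch stuck off. If termination improves but only the parent responds, revisit the junction between your aptamer and expression platform.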